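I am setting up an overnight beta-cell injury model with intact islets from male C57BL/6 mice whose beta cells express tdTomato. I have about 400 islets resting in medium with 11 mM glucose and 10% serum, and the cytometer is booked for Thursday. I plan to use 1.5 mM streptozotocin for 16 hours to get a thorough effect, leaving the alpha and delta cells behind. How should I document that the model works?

Titrate first, because 1.5 mM is likely to kill nearly everything. Although streptozotocin enters beta cells through GLUT2, their neighbors are spared only within a narrow window, near 1 mM. That figure comes from one laboratory, so check it in your islets.

1. After 24–48 hours of rest, give 70–100 islets each vehicle or 0.5, 1.0 or 1.5 mM fresh drug for 16 hours.
2. Photograph them to record disintegration. Disperse with trypsin and add back the supernatant, which holds shed dead cells.
3. Stain with a viability dye brighter than beta-cell autofluorescence. Exclude debris, then count living tdTomato-positive, living tdTomato-negative and dead cells. Leave the dead untyped, since dying cells lose the reporter.
4. Express each group as a percentage of all cells, dead included. Divide each living percentage by its vehicle value to get relative survival. Use counting beads to check that recovery is similar.

Choose a dose where beta-cell survival falls and non-beta survival stays near one. If both fall, go lower.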